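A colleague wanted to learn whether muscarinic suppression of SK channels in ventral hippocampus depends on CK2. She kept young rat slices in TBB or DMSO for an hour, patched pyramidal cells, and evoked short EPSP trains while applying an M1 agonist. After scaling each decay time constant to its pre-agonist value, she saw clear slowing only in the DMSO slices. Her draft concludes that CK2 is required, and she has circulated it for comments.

The conclusion is premature. TBB can prolong EPSPs even with SK channels blocked, leaving little room for further slowing while the agonist still suppresses SK current. Scaling hides this. Findings vary between laboratories, so inspect the unscaled baselines.

Then measure SK tail currents under voltage clamp at baseline, in agonist and in 100 nM apamin. Compare F = (I_agonist − I_apamin)/(I_baseline − I_apamin) across DMSO, TBB and a second CK2 inhibitor, TMCB, with confidence intervals. Claim a CK2 requirement only if both inhibitors move F toward 1.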